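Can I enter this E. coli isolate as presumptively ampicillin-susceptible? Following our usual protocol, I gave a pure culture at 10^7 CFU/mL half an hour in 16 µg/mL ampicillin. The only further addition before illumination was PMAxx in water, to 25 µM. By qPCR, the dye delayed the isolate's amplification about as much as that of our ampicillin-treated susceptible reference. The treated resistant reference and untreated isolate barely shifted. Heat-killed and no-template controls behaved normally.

A hasty verdict of "dye artifact" would throw away a usable result. Yes, enter it as presumptively susceptible.

The artifact people worry about arises when ampicillin-exposed cells receive PMAxx together with Gram-negative enhancer. That combination can silence resistant E. coli while the live and heat-killed controls look perfect. You added only aqueous dye, so the combination never occurred. Your treated resistant reference also kept its signal, as it should.

Finish the analysis normally. For each culture, subtract the Ct without dye from the Ct with dye to get ΔCt. A value near the live control's supports resistance, while a larger one resembling the treated susceptible reference supports susceptibility. Your isolate fits the second description, and its untreated tube shows that it was not already leaky.

Record the control values beside the call. The word "presumptive" stays until your lab has validated the assay against broth microdilution, since permeability is an imperfect guide to susceptibility. Nothing you describe calls for changing the staining or repeating this run.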